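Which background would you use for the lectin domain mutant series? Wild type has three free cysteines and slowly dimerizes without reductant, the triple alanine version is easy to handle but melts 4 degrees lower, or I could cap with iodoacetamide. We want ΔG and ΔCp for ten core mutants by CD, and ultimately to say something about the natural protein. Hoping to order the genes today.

Order them in the triple alanine background. ΔG and ΔCp require reversible unfolding, which free cysteines often spoil, and four degrees is usually an affordable loss. I'd skip iodoacetamide, since capping adds bulk and may vary between mutants.

- Add wild type and two or three of the same mutations in that background to today's order. Measure them in 0.5 mM fresh TCEP, and if ΔΔG agrees across backgrounds, you have good grounds for extending your stability conclusions to the natural protein.
- Include the mutation nearest a cysteine among those controls, since it is likeliest to differ.
- For ΔCp, measure wild type too, at five or more temperatures. Occasionally apparent ΔG plateaus in the cold, lowering fitted ΔCp, even when a cysteine-free version behaves normally. Fit above any plateau.

I'd switch to wild type with TCEP throughout only if the alanine version binds sugar poorly or has a ΔG below about 4 kcal/mol, where core mutants may lose their folded baselines.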